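On a quick reading, I'd have blamed wetting for the low liquid crest in a simulated shaken flask. Actually, wetting matters little. The culprit is a slight kink between the model's base and wall, which probably disrupts the passing liquid. More generally, I can't estimate a boundary's effect on motion from how little the boundary has moved.

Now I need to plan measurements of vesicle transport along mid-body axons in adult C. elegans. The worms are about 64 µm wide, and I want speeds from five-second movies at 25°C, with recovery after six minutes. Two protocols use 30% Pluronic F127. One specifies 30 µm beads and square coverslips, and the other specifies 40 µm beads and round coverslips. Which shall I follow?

These protocols place a boundary just ten microns apart, the sort of difference I'd have dismissed in the flask. The coverslip is my wall, and the worm's crawling is my moving liquid. The resemblance stops short of mechanism, though. I have no kink to smooth, and what matters is friction against glass. With too little, body movement would add to or subtract from vesicle movement, and I might even score false reversals.

The known figures favour the first protocol. With 40 µm beads, adults can still cover about 24 µm during one of my movies. Getting to 1–2 µm takes flattening them to half their diameter or slightly less, and 30 µm is 47% of my worms' width. Six minutes of that should be well tolerated. I'll mix the 30 µm beads into cold gel and press down to a single layer within two minutes. Since other labs have had uneven results, I'll first track a fixed anatomical landmark in several worms, then use it to register each movie.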